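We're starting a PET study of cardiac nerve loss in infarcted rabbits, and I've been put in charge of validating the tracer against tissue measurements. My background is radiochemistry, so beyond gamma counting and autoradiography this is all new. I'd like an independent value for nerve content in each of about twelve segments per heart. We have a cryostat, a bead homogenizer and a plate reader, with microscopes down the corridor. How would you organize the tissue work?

I'd measure norepinephrine in each segment by ELISA, assuming your tracer targets sympathetic nerves. It's a standard reference and suits your equipment. HPLC with electrochemical detection is better if a neighboring lab runs it. Avoid substituting an ELISA or blot for the general nerve marker PGP9.5 (UCHL1). Heart muscle cells also make it and increase it after infarction, at least in mice, so it could mask nerve loss in your rabbits.

Rinse the heart in cold saline, cut three short-axis rings and divide each into four, photographing them with the right ventricular insertion as your PET landmark. Before dividing, freeze a thin slab from each ring for the cryostat. Weigh and snap-freeze the segments promptly, gamma count them frozen, and store at −80°C while they decay, so both measurements come from the same tissue.

Homogenize each whole segment cold, since infarct borders are patchy. Norepinephrine oxidizes readily, so use about ten volumes of 0.01 M HCl with 1 mM EDTA and 4 mM sodium metabisulfite, checking kit compatibility. Spin, assay in duplicate and report ng/g wet weight.

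Use adjacent cryosections for autoradiography, tyrosine hydroxylase immunostaining and trichrome for scar, choosing a primary antibody not raised in rabbit. Staining helps distinguish lost fibers from surviving ones depleted of norepinephrine.

Practice on a spare heart to establish dilution and spike recovery. Include shams, because innervation normally varies from base to apex, and analyze segments as nested within rabbits.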